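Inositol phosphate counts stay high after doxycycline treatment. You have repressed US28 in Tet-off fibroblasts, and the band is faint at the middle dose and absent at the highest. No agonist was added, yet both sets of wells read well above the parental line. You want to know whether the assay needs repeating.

This pattern is expected. Unliganded US28 behaves as if it has a large receptor reserve, so losing nine tenths of it leaves roughly half the signal, and amounts invisible on a blot can remain quite active. The exact fraction needs checking in your line. Normalize counts to incorporated label, calculate (treated − background)/(untreated − background), and plot this against remaining protein. Use receptor-negative cells for background, because repressed cells may leak. Confirm that a coupling-defective receptor lacks the residual signal, and use a knockout if you need signaling abolished.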